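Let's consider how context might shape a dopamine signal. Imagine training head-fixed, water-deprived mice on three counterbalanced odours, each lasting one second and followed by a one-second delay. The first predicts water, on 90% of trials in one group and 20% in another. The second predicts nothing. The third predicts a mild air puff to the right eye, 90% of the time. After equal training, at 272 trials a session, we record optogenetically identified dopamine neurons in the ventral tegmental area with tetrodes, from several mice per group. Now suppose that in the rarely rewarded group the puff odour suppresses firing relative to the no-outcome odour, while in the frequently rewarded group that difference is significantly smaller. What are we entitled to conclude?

Let's put numbers on what differs. With equally frequent odours, we have about 90 trials of each, giving roughly 82 rewards in one group and 18 in the other, with about 82 puffs in both. At an assumed 4 microlitres per drop, that is roughly 0.33 versus 0.07 mL, against a daily ration near 1 mL. Satiety could contribute late in a session, but both groups should remain thirsty. It would need to change motivation substantially to explain the result, and we can see that directly in early versus late licking.

Now we ask whether firing runs out of room to fall. Average reward per trial is about 0.30 versus 0.07 drops, so the no-outcome odour is worse news in the richer task and may itself cause a dip. From a baseline of roughly 5 spikes/s, we have only one spike to lose in 200 ms, but about five across the odour. For a floor to explain the whole effect, the no-outcome odour would have to nearly silence the cells throughout our counting window. That is possible in a narrow window, but unlikely across the full second, since such dips are usually brief and partial. The raw rates will tell us.

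We can conclude that reward context changes how these dopamine neurons distinguish a threat cue from a neutral one, with weaker relative suppression when reward is frequent. We cannot infer from that difference alone that the puff has become less aversive, or which cue's response moved. We should plot each against baseline, separating early excitation from later inhibition, and compare anticipatory blinking between groups.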